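How much of honey's antibacterial power comes from peroxide? The customary test destroys peroxide with catalase and measures the activity lost. Yet catalase can also weaken the action of methylglyoxal, a separate antibacterial compound, so the difference may overstate peroxide's contribution.

Electrical recordings from airway cells can err the other way. S0859 lowers current by blocking bicarbonate uptake, but also raises it briefly, probably through calcium-activated chloride channels, so early inhibition looks too weak. In each case the reagent's extra effect needs its own measurement.

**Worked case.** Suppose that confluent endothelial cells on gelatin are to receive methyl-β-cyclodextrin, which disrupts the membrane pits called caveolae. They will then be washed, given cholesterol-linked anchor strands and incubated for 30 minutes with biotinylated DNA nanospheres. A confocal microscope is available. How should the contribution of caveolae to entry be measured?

The drug precedes two consecutive events, and the final signal depends on both. A change in either will look the same. Caveolar entry here corresponds to peroxide, and attachment to methylglyoxal: if both decline, caveolae receive too much credit. Unlike the airway transient, the disturbance cannot be left out by starting the analysis later, because the internal signal accumulates from whatever has bound.

Pretreatment with endocytosis inhibitors lowers surface binding as well as uptake in these cells, although synthetic anchors should need no endocytic machinery. The cause is unsettled. Cyclodextrin cuts internal signal much more with cholesterol anchors than without, which hints at disturbed anchoring.

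Expect two falling signals, and distinguish them with different streptavidin colours before and after permeabilisation. Calculate treated-to-vehicle ratios for the surface, S, and the interior, I. Check anchor loading with a fluorescent complementary strand, and repeat with click anchors and unanchored particles. Propose a caveolar contribution only if I lies well below S and the gap survives the change of attachment.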